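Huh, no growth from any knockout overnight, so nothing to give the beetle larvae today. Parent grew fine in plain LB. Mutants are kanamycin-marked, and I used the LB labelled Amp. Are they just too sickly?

The likeliest problem is the antibiotic. A kanamycin marker doesn't protect against ampicillin, so unless the strains are also Amp resistant, even perfectly healthy mutants won't grow in that bottle. The parent had plain LB, so you have no evidence yet that they're sickly.

Restart from the glycerol stocks or original plates in LB with kanamycin, usually 50 µg/mL, or 25 µg/mL for single-copy markers such as those in Keio strains. Put each mutant in plain LB too, and run the parent in both. It should grow only in the plain one. Streak the mutants on kanamycin plates while the stocks are out, so you have colonies to fall back on.

If the mutants grow in both broths, it was the Amp. Growth only in plain LB means checking the kanamycin concentration and strain identity. If neither grows, try a heavier inoculum and 48 hours, and check whether the deleted genes call for a supplement that LB lacks.

With a fast grower and fresh colonies, a heavy inoculum in warm broth could give you enough in four to six hours, with the parent restarted alongside to match. Otherwise, keep the larvae on their usual sterile food and dose tomorrow, washing the cells first to remove the kanamycin.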